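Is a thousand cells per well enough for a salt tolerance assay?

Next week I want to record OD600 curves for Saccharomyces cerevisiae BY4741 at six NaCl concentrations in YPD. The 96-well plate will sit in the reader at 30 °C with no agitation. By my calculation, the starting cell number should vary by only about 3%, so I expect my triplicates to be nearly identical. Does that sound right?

Your arithmetic is right, but it doesn't predict how well the curves will agree. Without agitation, sparse yeast in YPD forms discrete microcolonies, and matching wells give mismatched OD traces. A denser start produces an even lawn and highly consistent replicates.

Bring log-phase cells to an OD600 of 0.02, based on a cuvette reading, and gently mix 100 µL with 100 µL of YPD containing twice the final salt concentration. Don't scale down, since lower volumes increase the scatter. Run every well at the resulting 0.01 in 200 µL.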